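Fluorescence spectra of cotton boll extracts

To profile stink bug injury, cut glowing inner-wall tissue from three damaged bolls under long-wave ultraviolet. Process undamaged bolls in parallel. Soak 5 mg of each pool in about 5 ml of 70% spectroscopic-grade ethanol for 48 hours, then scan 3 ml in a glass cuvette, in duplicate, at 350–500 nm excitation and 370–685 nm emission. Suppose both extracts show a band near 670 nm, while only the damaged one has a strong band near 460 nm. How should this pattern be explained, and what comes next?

The obvious reading is that both extracts contain chlorophyll, which emits near 670 nm, and that injured tissue has also accumulated an ethanol-soluble blue fluorophore. Emission near 460 nm fits phenolic compounds made during wound and defence responses, including coumarins such as scopoletin and some hydroxycinnamic acid derivatives. It would also account for the glow that guided the dissection.

This reading would be undone if the blue band came from the measurement itself. Glass and solvent impurities can fluoresce weakly, and solvent Raman scattering falls near 460 nm when excitation is around 400 nm. However, both extracts share the solvent, cuvette type and settings, so these signals would appear in both. Optical glass also transmits adequately from 350 nm upwards. For the control to conceal an equally strong band, it would have to absorb much more light than the damaged extract, which is implausible with only about 1 mg of healthy tissue per ml. The damaged tissue was also glowing before it met any solvent or cuvette.

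Next, locate the excitation maximum of the 460 nm band, subtract a solvent blank, and repeat with individual bolls, since duplicate scans of one pool measure only instrument repeatability. Separate the extracts by HPLC with fluorescence detection, and identify the responsible peaks by mass spectrometry and comparison with standards, because a broad emission band cannot name a compound. If the aim is a test specific to stink bugs, include needle-punctured bolls and bolls with other damage to learn whether they give the same response.

The straightforward explanation holds: the red band is chlorophyll common to both tissues, and the blue band is extractable material associated with the injury, probably phenolic, and a reasonable candidate marker for damaged bolls.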